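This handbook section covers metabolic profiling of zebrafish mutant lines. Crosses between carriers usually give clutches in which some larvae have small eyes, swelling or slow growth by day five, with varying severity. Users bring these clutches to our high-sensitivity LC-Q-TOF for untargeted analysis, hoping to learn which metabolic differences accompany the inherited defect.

1. **Test one, two and ten larvae per tube.** At 96–120 hours, a single animal can provide as many features after filtering as ten. Experience elsewhere is mixed, so confirm the counts and your priority compounds here.
2. **Use one larva per replicate unless that test shows a clear loss.** The customary tube of dozens blends affected and unaffected siblings, and even sorted pools hide severity. Younger embryos and scarce targets may still need pooling.
3. **Score before freezing, and keep 8–12 individuals per group.** This ties every profile to a known appearance. Include normal siblings to account for clutch differences.
4. **Freeze-dry, bead-mill in 500 µL of 80% isopropanol and centrifuge.** A fixed volume keeps the extracts comparable.
5. **Make the quality control pool from leftover controls.** Dilute it to one larva equivalent so that it resembles the samples. Run it repeatedly, with blanks and a dilution series, to expose unreliable features.
6. **Mark phenotypes on the principal component plot.** This reveals whether a few severe cases drive the separation, although it cannot establish causation.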